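Lung cells grown in air cover themselves with liquid, some lines far more deeply than others. Nanoparticles landing on a deep layer are diluted and have farther to travel. That possibly delays their crossing, making the cells seem slow at transport.

Disease genes likewise look unusually connected beside random genes in an interaction network. Part of the difference arises because they concentrate in biological functions that have distinctive connections anyway. In both cases, groups can be separated by something the score was never meant to measure.

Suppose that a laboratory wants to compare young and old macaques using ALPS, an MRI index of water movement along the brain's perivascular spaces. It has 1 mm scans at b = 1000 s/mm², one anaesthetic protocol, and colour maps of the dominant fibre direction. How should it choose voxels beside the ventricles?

ALPS also has an unwanted contributor. It rises with left–right diffusion, so nerve fibres crossing that way can stand in for liquid depth or gene function. If young macaques have more, their perivascular advantage will be exaggerated.

In humans, such fibres inflate the index even where the map looks pure blue or green and anisotropy is normal. In macaques this is a suspicion to check. Black out voxels whose middle diffusion eigenvalue exceeds about 1.8 times the smallest, confirming on pilot animals that known crossings darken while coherent tracts remain. Fix the threshold, choose voxels on the darkened map without knowing the ages, and report the ordinary placement alongside.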